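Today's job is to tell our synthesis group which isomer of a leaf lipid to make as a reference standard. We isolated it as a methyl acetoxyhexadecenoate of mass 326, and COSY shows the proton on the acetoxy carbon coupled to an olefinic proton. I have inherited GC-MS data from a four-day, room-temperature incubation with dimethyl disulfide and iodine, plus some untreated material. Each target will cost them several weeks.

That coupling makes the acetate allylic, which changes my search. An ordinary adduct would weigh 420, but these acetates mainly replace acetate with SMe and retain a double bond. Sulfur lands at either end of the allylic unit. If I read the resulting pair as two natural isomers, I could commission a needless synthesis.

I will start with the thioethers at 326 − 12 = 314, which should make up over half the mixture. Tris(methylthio) compounds at 314 + 94 = 408 should reach only about a quarter. Those shares rest on little evidence, so I will check our own, especially if anyone alters the time, temperature or iodine.

Next I need the masses R and R′ of the groups flanking the three-carbon unit. A unit spanning C8 to C10 would make them 143 and 85. Thioether cleavage gives 86 + R and 86 + R′, hence 229 for one isomer and 171 for the other. Tris cleavage gives 60 + R and 60 + R′, hence 203 and 145, possibly in several stereoisomer peaks.

I will step through each peak scan by scan and mark overlaps as mixtures. A small, earlier peak with a matching spectrum is probably cis material. In CDCl3, the thioethers should show alkene protons near 5.17 and 5.40 ppm coupled at 15 Hz, CH–S near 2.99 and SMe near 1.97.

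That still leaves two possible targets. To choose, I will hydrogenate untreated material over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and read the alpha-cleavage ions. In my example, oxygen at C8 would mean a 9,10 double bond, while oxygen at C10 would mean 8,9.

If we repeat this on the free alcohol, one day should give mainly the normal bis(methylthio) adduct. I must then avoid acetonitrile/HCl hydrolysis, which would destroy it and return mostly thioethers.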